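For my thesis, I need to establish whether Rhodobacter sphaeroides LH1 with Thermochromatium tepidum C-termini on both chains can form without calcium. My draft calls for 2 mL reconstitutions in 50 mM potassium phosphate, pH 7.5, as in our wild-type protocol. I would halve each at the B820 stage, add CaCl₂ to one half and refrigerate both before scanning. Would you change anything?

Yes, change the buffer. Phosphate precipitates calcium, and yours has an ionic strength near 0.12 M. Wild type can cope with that, but your chimera can lose all visible calcium-free assembly at just 0.06 M. Near 0.02 M it assembles weakly, and calcium stabilises it and raises formation about threefold.

One suitable replacement is 435 mg Tris base plus 221 mg Tris hydrochloride per 100 mL, with no salt. Scale up to give three 1 mL portions of B820. Add 5 µL of 1.0 M CaCl₂ to one, 15 µL of 1.0 M NaCl to another to match ionic strength, and nothing to the third. Scan after chilling to 4 °C.

Also run duplicates with and without 45 mM NaCl, each with and without calcium. I think ionic strength itself most likely accounts for the loss, though I would reconsider if NaCl abolished the band and another monovalent salt at equal ionic strength spared it.

Base your chapter on the low-salt samples, and call calcium an enhancer if LH1 forms there without it.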